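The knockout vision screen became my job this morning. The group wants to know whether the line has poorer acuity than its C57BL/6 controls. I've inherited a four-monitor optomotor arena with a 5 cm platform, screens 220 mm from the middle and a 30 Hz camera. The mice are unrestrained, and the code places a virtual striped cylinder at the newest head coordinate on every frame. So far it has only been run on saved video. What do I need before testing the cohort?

Above all, I must slow down how the cylinder follows the head. Each shift stretches the stripes on one side, and a quick stretch can frighten a mouse as if something were looming. It jerks, the cylinder chases it, and it jerks again. That could depress apparent acuity by an unknown amount, even with flawless tracking.

I'll compute the center from head position as c[t] = (p[t] + ... + p[t−N+1])/N, preloading the buffer with the first valid position. N starts at 20, which spans about 0.7 seconds and lags by about 0.3. If we change cameras, I'll preserve that duration. Stripe rotation stays unfiltered, and scoring uses head angles that bypass the average. A One Euro filter or dead zone won't do, because both pass the big jumps I need to soften.

Then I'll tune with live mice, since saved video can't get frightened. I'll log head and center positions and look for abrupt movements that follow a shift and trigger more shifts. I'll raise N gradually until those bouts are gone, then freeze it for both genotypes. The evidence for the loop is qualitative and 20 is no proven optimum, so the animals' behavior decides.

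I should also check what the lag costs. Spatial frequency is off by up to roughly the offset divided by screen distance, so 11 mm at 220 mm means 5%. That disappears when the mouse settles, and our small platform limits excursions.

For the readout, I'll rotate at 12°/s and take the fraction of frames with head velocity within 9°/s of the stimulus. I'll subtract chance, found by scoring stationary-grating trials against the same velocity trace. Acuity is the half-maximum of a logistic fitted to the falling side of the spatial frequency curve. Healthy controls should peak near 0.2 cycles/degree and reach threshold near 0.4.

Whenever software, frame rate or latency changes, I'll look for agitation again.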